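When a reagent reaches beyond its assigned job, the damage can be mistaken for a property of the sample, especially if the control is hard to damage.

Bacterial surface assays illustrate this. Protease added to whole cells should digest only exposed proteins, but if an engineered protein makes the envelope leaky, internal material is digested and scored as exposed. An anchored control can persist regardless, possibly because it is sheltered, so the assay looks sound. We ask users to bring this example to plans like the following.

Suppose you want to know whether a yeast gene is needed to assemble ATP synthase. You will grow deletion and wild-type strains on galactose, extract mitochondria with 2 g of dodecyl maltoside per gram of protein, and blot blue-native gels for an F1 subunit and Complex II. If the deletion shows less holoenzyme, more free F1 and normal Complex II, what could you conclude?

The chemistry is different, but the inference has the same weakness. Coomassie G-250, like the protease, has a limited assignment, which is to give complexes charge. Complex II, like the anchored protein, proves only its own resilience. And your deletion, like the engineered protein, might make the sample more vulnerable. Assembly would then be underestimated in that strain, and the gene wrongly labelled an assembly factor.

You could conclude only that less enzyme finished the run intact. Coomassie can itself separate F1 from Fo, and whether it does in your strains needs testing. Request high-resolution clear-native PAGE as your main assay. Submit Coomassie-free extracts, which we run cold with 0.05% deoxycholate and 0.02% dodecyl maltoside at the cathode. Reserve some mutant extract for a blue-native comparison, and count free F1 as evidence only if it also appears on the clear gel.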